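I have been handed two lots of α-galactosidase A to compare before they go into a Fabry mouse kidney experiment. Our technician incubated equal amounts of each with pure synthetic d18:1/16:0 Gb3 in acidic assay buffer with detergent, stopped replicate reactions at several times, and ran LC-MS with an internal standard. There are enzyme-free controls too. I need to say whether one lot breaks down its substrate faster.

I would normally follow total Gb3, whose weakness is that any resistant species hide differences between enzymes. That will matter in the mouse kidneys, where mono- and di-hydroxylated Gb3 persist and I will need to rank on the non-hydroxylated sum.

These tubes, though, contain a single synthetic species with no extra hydroxyl, so there is no such pool to separate out. The ordinary calculation holds. I will normalize to the internal standard, calculate Gb3 lost relative to the enzyme-free controls, and compare initial rates with a confidence interval.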